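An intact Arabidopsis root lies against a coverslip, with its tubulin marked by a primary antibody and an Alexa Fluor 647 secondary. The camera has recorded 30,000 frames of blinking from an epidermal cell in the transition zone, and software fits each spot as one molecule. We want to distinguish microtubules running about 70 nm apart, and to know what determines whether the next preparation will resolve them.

Every dye in the illuminated volume can contribute background as well as signal. Because the wall restricts TIRF, that volume extends well beyond the focal plane.

For a blink of N photons, the localization variance is

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²),

where s is the point spread function's standard deviation, a is pixel size, and b is background noise in photons per pixel.

Adding secondary leaves N essentially unchanged but raises b², so the second term can dominate. Some dyes are also always on, so denser labeling makes spots overlap, violating the one-molecule assumption. Thus the customary 1-10 µg/mL can prevent reconstruction altogether.

Dilution reduces both errors until too few labels remain to trace a filament. It follows that you should minimize σ subject to continuity. Hold the primary near 1 µg/mL, try 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, and compute σ for each.

The optimum may lie around 0.04-0.1 µg/mL, but the equation cannot fix that value, and laboratories report mixed outcomes. Test it against your own reconstructions.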